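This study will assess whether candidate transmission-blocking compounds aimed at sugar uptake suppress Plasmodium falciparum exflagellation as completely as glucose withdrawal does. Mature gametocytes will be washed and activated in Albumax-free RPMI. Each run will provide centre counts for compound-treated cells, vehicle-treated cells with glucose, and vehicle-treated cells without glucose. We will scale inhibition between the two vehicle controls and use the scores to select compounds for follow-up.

Exflagellation counts arise from males drawing on both glucose and, apparently, an unidentified serum component. Omitting serum makes fed counts erratic, destabilising every inhibition score. Using 10% supplies about 500 µM glucose, closing the gap between our controls.

All washes and activation media will therefore contain 0.1% human serum. Its roughly 5 µM glucose is far below the half-maximal requirement of about 100 µM. Cells will receive three brief washes at 37°C and will be counted 20 minutes after room-temperature activation with 100 µM xanthurenic acid.

Because this serum level is established for only one strain, we will first titrate our pool from 10% to zero in at least three independent cultures, adjusting the level if necessary. Acceptance requires that cells given 2 g/L glucose consistently match a same-culture reference with glucose and 10% serum, and that unfed cells produce no centres. Rounded cells will not count.

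Inhibition will be calculated within each culture as 100 × (fed − treated) / (fed − unfed). Compounds will be ranked by their mean across cultures, without treating inhibition as proof of mechanism.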